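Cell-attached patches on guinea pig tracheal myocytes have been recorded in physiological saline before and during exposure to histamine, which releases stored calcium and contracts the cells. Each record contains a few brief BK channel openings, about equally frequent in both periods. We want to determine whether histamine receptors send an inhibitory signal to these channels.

Measured activity is NPo = Σ(j × t_j)/T, where j channels are open for time t_j within a record of length T. At fixed voltage, model it as f(c) × (1 − I), where f increases with cytosolic calcium c and I is fractional inhibition.

The after-to-before ratio is then R = [f(c₂)/f(c₁)] × (1 − I).

If calcium would quadruple activity while signaling removes three quarters, R equals 1 and the inhibition is invisible. Recovering I requires c₂ = c₁.

Removing calcium meets that condition, but drives f toward zero and may disable calcium-dependent enzymes that produce I. Calcium should therefore be both constant and high.

Accordingly, add 1 µM ionomycin to a bath containing 1.8 mM calcium, record a stable plateau, and apply histamine with ionomycin still present. The calcium terms cancel, leaving I = 1 − NPo(both)/NPo(ionomycin).

Experimental support comes from one other agonist and cell type, so test the assumptions. Imaging should show no further calcium rise, unitary amplitude should indicate steady voltage, and vehicle-treated cells should hold their plateau.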